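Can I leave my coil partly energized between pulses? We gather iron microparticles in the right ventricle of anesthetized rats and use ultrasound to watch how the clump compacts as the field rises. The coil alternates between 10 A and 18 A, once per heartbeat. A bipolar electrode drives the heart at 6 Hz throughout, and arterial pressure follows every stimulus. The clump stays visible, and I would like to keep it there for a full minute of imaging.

Yes, keep your baseline current. It becomes a problem when loose particles must themselves trigger the beats. In that case the field has to be absent for most of the cycle, apparently so the particles can come away and strike the wall afresh, and some get washed out as a result. Your beats come from the electrode, so pinning the clump costs you no capture. Dropping to zero would just let blood carry off what you want to image. Record as planned, and watch the coil temperature as you normally would.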